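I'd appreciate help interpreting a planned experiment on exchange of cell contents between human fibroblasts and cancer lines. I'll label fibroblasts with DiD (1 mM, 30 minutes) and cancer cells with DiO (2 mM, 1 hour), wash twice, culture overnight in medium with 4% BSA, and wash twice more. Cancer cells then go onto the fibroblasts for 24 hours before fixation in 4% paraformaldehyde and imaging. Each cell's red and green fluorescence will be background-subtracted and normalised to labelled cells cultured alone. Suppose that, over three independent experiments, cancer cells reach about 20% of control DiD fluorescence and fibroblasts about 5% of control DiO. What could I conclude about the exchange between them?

DiD and DiO sit noncovalently in membranes and travel between cells in vesicles, in membrane fragments or through contact, so they report movement of lipid label and need not track cytoplasm. They also behave differently. DiO is more prone to aggregation and often transfers less readily, and you are loading the two at different concentrations for different times. Normalising to cells cultured alone corrects for starting brightness, but not for the fraction of each dye that is free to move.

Your result would therefore support transfer of membrane label in both directions, provided the 5% clearly exceeds fibroblast green autofluorescence. It would not show that fibroblasts donate four times as much. Each direction is measured with a different dye, and dye behaviour could plausibly create a gap of that size.

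Repeat the experiment with the dyes swapped and loading conditions matched. If cancer cells still gain more, the bias belongs to the cells. If the larger transfer follows DiD, it belongs to the dye.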